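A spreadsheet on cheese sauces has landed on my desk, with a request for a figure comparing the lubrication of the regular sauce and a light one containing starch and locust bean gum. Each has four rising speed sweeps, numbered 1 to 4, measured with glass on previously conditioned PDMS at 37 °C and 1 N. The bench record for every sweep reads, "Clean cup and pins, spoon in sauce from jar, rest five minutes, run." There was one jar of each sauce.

A rushed reading would treat columns 1 to 4 as stages of breakdown, and I would end up presenting ordinary scatter as a change in the sauce. That interpretation belongs to experiments where one portion stays in the contact for several sweeps. There, shear and warmth alter it, sometimes more in a thickened light product, so the first sweep must be kept and each sweep number averaged separately across loadings.

Here, the record shows that sauce was spooned in afresh before every sweep. Each curve is therefore the first sweep of its own loading, and no portion carries any history from the previous run. These are ordinary replicates, and I can average them as usual.

I'll start by checking that the eight curves share a speed grid and that the load and temperature held steady. All four curves per sauce stay in unless the log shows a fault. The pins were already conditioned, so the column numbered 1 needs no special treatment.

At each speed, I'll calculate the mean friction coefficient, m = (μ₁ + μ₂ + μ₃ + μ₄)/4, and the standard deviation, s = √[Σ(μ_j − m)²/3].

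Then I'll put both mean curves on a single plot against log speed, with bands of one standard deviation. I'll keep the slowest speeds and locate the boundary peak, the minimum and the high-speed rise from the curves themselves. In each region, I'll report light minus regular at a common speed, with a standard error of √(s_light²/4 + s_regular²/4).

The caption will say that each curve averages four fresh portions of nearly intact sauce from one jar. The scatter describes repeatability for those jars, so a conclusion about the recipes would need independently made batches. These data also don't show how either sauce behaves after prolonged working. For the comparison I was asked to make, one panel with two curves will do.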